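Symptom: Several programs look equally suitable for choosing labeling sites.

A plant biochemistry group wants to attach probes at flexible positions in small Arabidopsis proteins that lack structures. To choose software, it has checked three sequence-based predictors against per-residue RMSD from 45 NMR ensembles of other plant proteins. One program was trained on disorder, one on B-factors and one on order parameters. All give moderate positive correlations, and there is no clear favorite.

Add a fourth candidate that knows only predicted secondary structure, and require the others to beat it. Convert PSIPRED output to 1 for helix, 2 for strand and 3 for coil. Programs trained on different targets can perform alike because all of them find loops, which tend to be the variable parts of an ensemble. Adjusting for disorder does not remove this effect.

Check that the RMSD profiles come from sliding ten-residue fits, averaged per residue, and that order parameters have become 1−S². Obtain one Spearman coefficient per candidate per protein, with tied ranks averaged. Subtract the fourth candidate's coefficient from each program's, then examine the median difference and its Wilcoxon signed-rank test.

If none wins significantly, you have no evidence that they improve on choosing predicted loops. If two win on different proteins, test a combination by cross-validation.

Do not reject a winner for falling well short of 1. Even simulation from a known structure reaches only roughly 0.7. That guide is tentative, so check it by running CABSflex on your plant structures.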